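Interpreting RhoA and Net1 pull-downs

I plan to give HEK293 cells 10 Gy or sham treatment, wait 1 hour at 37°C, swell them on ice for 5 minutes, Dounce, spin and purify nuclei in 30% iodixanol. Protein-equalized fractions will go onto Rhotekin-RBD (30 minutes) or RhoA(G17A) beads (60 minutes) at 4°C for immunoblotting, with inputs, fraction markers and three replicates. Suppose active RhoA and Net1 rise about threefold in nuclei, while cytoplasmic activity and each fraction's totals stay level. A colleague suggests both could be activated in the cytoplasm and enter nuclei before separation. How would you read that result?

Let's put rough numbers on the import idea. Suppose we have 100 units of RhoA, with 5 in nuclei and 5% active in each compartment. Nuclear activity must rise from 0.25 to 0.75 units. Importing that half unit would raise the nuclear total by only 10%, which a blot could miss, so level totals alone don't exclude it.

Now we compare rates. Carrier-driven import largely stops on ice, and homogenisation dilutes the cytoplasm, favouring exit from nuclei. Any meaningful entry would have to occur during the hour at 37°C. That is long enough, but RhoA-GTP mostly associates with membranes, and GAPs switch it off in roughly seconds to minutes. We would need continuous, selective delivery that triples nuclear activity while leaving its cytoplasmic source unchanged. Net1 would likewise need to arrive active without accumulating, although it is normally mostly nuclear already and has only a small cytoplasmic reservoir. Rapid exchange could do this, but it takes extra assumptions. Activation of resident Net1, which then loads nearby RhoA, explains all the observations directly.

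We can also lose signal during processing. Small RhoA can leak from nuclei, and its GTP can be hydrolysed before the beads protect it. Comparable losses in both samples shrink the bands while preserving their ratio, and unchanged nuclear totals argue against a large difference in retention. The G17A pull-down also measures Net1 without relying on GTP surviving, and it agrees.

We should read this as a roughly threefold rise in active RhoA and Net1 in the nuclear pool, most likely through activation there, provided the markers show clean fractions. A one-hour snapshot cannot strictly exclude activation during shuttling, but nothing here favours it. Net1 depletion would be the useful next experiment, to test whether it drives the RhoA response.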